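Read hastily, a glowing well in an antibiotic screen means that the test strain killed nothing. But luminous reporter bacteria added in agar can die above a producer and survive around the rim, probably because the antibiotic spreads poorly. My note from this is that a weak response may only reflect weak contact.

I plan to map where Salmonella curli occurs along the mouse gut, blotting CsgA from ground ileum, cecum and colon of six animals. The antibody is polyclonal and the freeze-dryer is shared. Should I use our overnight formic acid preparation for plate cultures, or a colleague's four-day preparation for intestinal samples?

My readout also depends on contact through a matrix. The acid is my antibiotic, the fibers are my reporter cells, and debris may be my agar, though that is unproven. Fibers that survive give no monomer, so my map could have false blanks.

The screeners can swap agar for broth, but my pellet comes with its debris, so I will take the longer route. Tissue curli can withstand the single treatment used for cultures, while three rounds release monomer and dimer. Each washed pellet will go three times through 500 µL of fresh 90% formic acid, an hour at −80°C and 24 hours of lyophilization. I will transfer the wells too, and further treat any segment whose signal stays there.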